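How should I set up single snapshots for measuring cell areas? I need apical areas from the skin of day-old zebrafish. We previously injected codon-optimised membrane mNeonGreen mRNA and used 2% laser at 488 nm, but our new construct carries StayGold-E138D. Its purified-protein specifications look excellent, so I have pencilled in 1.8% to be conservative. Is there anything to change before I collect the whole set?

Start at twice your old measured power, or faint borders may merge cells and inflate areas. In such embryos, E138D is about half as bright as mNeonGreen, mBaoJin is also dimmer, and mStayGold merely ties. Their strength is slow bleaching, so underexposing snapshots gains nothing. Purified-protein figures ignore how much functional protein accumulates, and even conservative guesses can fall twofold short.

This estimate comes from one microscope, so check it. Co-inject equally tagged mScarlet3 mRNA, measure background-subtracted green/red at fixed settings, and multiply your old power by mNeonGreen's mean ratio divided by E138D's.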